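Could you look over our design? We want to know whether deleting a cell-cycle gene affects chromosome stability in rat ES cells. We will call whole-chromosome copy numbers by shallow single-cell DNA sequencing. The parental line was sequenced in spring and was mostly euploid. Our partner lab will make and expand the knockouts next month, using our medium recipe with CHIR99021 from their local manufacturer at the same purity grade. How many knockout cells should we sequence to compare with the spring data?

Test your partner's CHIR99021 against yours on parental cells before making any knockouts. A different source can double aneuploidy or worse within roughly three passages in cultures that look fine. Your design would credit that to the deletion, however many cells you sequenced. Evidence on how often products differ is sparse, and purity grades cannot settle it.

Keep the stock frozen and send them your compound. Have them divide one karyotyped vial between otherwise identical media, passage at least three times at two-day intervals, and ideally repeat with another thaw.

Karyotype about 55 coded cells per arm, by G-banding or your sequencing calls, for roughly 80% power against a 25-point decline. Taking p as the euploid share of n usable cells, calculate p_old − p_new ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

Accept their product only if euploidy meets your standard and the interval excludes any decline that matters, adding cells if necessary. Otherwise, use yours on unexposed cells. Then size the knockout experiment from the fresh baseline, and grow knockouts and controls together in one recorded lot.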